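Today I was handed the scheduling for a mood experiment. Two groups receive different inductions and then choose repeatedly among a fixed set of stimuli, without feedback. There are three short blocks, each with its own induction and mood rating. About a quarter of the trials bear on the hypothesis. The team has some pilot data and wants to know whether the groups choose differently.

My instinct is to share the important trials equally, but that assumes that restoring a mood restores its influence. People can report the same mood shift each time while its effect on their choices dwindles, and averaging three blocks might lose a third to half of it.

So I will place those trials in the opening block, push secondary ones later, and preregister the opening contrast as primary. Since this decline is not firmly established, I will also plot the pilot's choice differences by block, and reconsider if they stay level.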